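An exon-array analyst would naturally assume that subtracting a gene's change from an exon's change leaves only splicing. But summarising genes with the IterPLIER algorithm and exons with PLIER exaggerates the gene changes, so exons in rising genes falsely look skipped.

Similarly, western blotters divide phosphorylated GSK3β by total GSK3β. The inhibitor CHIR99021 can lower the total, for unknown reasons, raising the ratio without adding phosphorylated protein. Each correction introduces a pattern of its own.

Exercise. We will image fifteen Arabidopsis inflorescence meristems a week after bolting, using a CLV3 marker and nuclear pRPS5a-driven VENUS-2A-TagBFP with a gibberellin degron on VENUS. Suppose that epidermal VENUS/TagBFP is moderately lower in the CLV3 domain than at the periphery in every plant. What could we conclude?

Solution. The interpretation rests on a reference, and a reference that fails to track its partner produces differences that replicate perfectly well. Here TagBFP replaces the gene estimate or total kinase. An unrelated fall in the ratio would be read as stronger gibberellin perception.

This design has just such a fall. Its ratio dips centrally without any degron, for reasons not established, so stem-cell signalling can be overestimated. Report the dip and leave its meaning open. Then map a nondegradable line with the same promoter, fluorophores, linker and localisation, under identical imaging. Claim higher central signalling only if the sensor's centre/periphery ratio is convincingly below the control's, using a confidence interval bootstrapped over plants.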